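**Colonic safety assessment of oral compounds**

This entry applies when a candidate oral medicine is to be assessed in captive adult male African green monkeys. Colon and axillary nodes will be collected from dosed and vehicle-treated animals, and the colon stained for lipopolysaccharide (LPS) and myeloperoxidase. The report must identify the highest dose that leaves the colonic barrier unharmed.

Judge dosed animals against vehicle-treated green monkeys from the same colony.

1. Compare lamina propria positive area with those controls. In one colony, and perhaps more, healthy males with largely continuous epithelium stain as strongly as some chronically SIV-infected rhesus, so macaque limits could falsely suggest toxicity.
2. Trace the percentage of epithelium lacking claudin-3, because heavy staining does not demonstrate breaks.
3. Stain colon and node for LPS-core and E. coli to detect spread.
4. Set the dose by weighing all three findings, since injury need not alter every one.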